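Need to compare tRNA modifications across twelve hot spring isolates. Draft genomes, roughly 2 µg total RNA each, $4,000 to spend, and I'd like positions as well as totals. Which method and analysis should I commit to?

Commit to OTTR-seq for positions and nucleoside LC-MS/MS for totals. Get quotes first, since these allocations assume academic core rates and making the libraries yourself.

1. Isolate the tRNA fraction from 1.5 µg per isolate, keeping the rest in reserve. Expect roughly 100 to 200 ng, and practice on expendable RNA. Gel purification limits the rRNA contamination that distorts totals.
2. Deacylate 20 to 40 ng for OTTR and sequence about five million reads each, allowing $2,000. Skip demethylase treatment, which erases signal.
3. Send 50 to 100 ng for LC-MS/MS with standards, normalizing to unmodified nucleosides. Allow $1,400, leaving $600 for repeats, and confirm the core's minimum input.
4. Predict tRNAs with tRNAscan-SE in the appropriate bacterial or archaeal mode, map with tRAX, and compare by standard tRNA position. Start at 100 reads, adjusted p < 0.05 against background, and mismatch above 5% for A/U or 10% for the noisier G/C, keeping weaker significant sites as candidates. These are archaeal starting values, so check each base's background in your isolates. Check near-complete single-base changes against the genomic reads for assembly errors.

Sequencing will locate only modifications that disturb the reverse transcriptase, such as m1A, m1G and m2,2G. Oligonucleotide LC-MS locates more, but needs more RNA and money, so save it for one or two regrown isolates. If nobody nearby runs OTTR, an established mim-tRNAseq service is a good substitute, with its own cutoffs.

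With one prep each, treat differences as descriptive, and record growth temperatures, which themselves shift modification levels.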